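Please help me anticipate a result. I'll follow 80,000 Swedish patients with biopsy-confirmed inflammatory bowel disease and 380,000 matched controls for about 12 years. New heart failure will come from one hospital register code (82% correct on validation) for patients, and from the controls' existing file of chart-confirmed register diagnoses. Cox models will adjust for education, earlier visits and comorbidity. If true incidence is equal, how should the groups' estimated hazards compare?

False diagnoses would roughly cancel in a hazard ratio if they inflated both groups' counts by the same proportion. Here they cannot, because patients need only a register code, whereas controls need a diagnosis that survived chart review.

For every 100 coded events among patients, about 82 are real. Assuming that the register captures true cases equally in both groups and that chart review retains them, equivalent follow-up among controls yields only those 82. The apparent ratio is therefore about 100/82, or 1.22. Adjustment for education, visits and comorbidity cannot remove a difference in outcome definition that coincides exactly with group, and a cohort this large would make the artefact look precise.

The exact size could vary. Patients' more frequent hospital contact, or anaemia mimicking heart failure, could make the code less accurate in them than in the validation sample and raise the ratio further.

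With equal true incidence, patients should show a spuriously higher hazard, by roughly 20%. The remedy is to use one definition in both groups, either by applying the same single-code rule to controls or, preferably, by confirming patients' diagnoses with the same chart criteria. The ratio should then lie close to 1.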